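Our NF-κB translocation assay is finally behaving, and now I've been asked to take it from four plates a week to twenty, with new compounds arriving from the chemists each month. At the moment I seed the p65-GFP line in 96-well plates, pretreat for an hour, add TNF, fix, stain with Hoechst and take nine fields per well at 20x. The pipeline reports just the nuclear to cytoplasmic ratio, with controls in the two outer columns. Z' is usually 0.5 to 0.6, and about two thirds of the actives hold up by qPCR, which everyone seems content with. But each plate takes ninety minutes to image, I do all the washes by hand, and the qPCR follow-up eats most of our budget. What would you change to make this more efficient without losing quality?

I'd cut imaging first, then filter hits before qPCR.

1. Try two or three fields at 10x, aiming for 300 to 500 cells per well. Subsample existing images first to check that Z' holds.
2. Add Hoechst with the fixative and wash once, ideally with a plate washer.
3. Flag cell loss, shrunken nuclei and abnormal fluorescence from the same images, since toxicity and fluorescent compounds produce false hits.
4. Retest actives as dose responses, then send only the best of each chemical series for qPCR.
5. Distribute controls across the plate to catch edge effects, include a reference inhibitor, and freeze one large cell bank.

Before switching, run both workflows on two plates containing previously confirmed and failed hits. Move to 384 wells only if you have automated dispensing.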